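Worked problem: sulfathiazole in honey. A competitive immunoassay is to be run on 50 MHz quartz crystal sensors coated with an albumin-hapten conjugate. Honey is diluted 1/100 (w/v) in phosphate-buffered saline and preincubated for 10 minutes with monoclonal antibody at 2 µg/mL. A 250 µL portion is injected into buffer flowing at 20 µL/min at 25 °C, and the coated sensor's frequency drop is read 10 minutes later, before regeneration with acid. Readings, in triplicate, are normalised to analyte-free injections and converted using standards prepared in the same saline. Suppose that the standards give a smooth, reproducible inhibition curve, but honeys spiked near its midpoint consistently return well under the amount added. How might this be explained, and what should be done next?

I'll start with the direction of the error. In a competitive assay, low recovery means too large a frequency drop, so either extra antibody binds or something else loads the crystal. A 250 µL injection at 20 µL/min lasts 12.5 minutes, so at 10 minutes the sensor is still bathed in diluted honey, while the standards contain only saline.

Could 1% honey matter? It is about 0.8% sugar, raising viscosity by roughly 2% and density by 0.3%. Liquid loading scales with the square root of their product, so it rises a little over 1%. Water already lowers a 50 MHz crystal's frequency by roughly 20 kHz, making the extra drop around 200 to 300 Hz. An illustrative antibody layer of 100 ng/cm² gives roughly 600 Hz, or half that at the midpoint. The liquid effect is therefore comparable to the signal and would read as much less sulfathiazole. Adsorbed honey components could add to it, though probably less at this dilution on an albumin coating.

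I also wonder about sulfathiazole's aromatic amine reacting with reducing sugars, which could hide it from the antibody. That matters in stored honey, but it would require much of the spike to react and the antibody to miss the product. For fresh spikes it is my second choice.

My likeliest explanation is that the viscosity and density of the honey solution are being counted as bound antibody. I would next inject blank honey at 1/100 without antibody. A drop that reverses when buffer returns confirms the liquid effect, while a persistent one indicates fouling. I would then read after the sample has fully washed out, or prepare both standards and zero reference in sulfathiazole-free honey at the same dilution, and repeat the recoveries across several honeys. If they remain low, I would compare spiking before and after dilution, and add acid hydrolysis followed by neutralisation if only the earlier spike is lost.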